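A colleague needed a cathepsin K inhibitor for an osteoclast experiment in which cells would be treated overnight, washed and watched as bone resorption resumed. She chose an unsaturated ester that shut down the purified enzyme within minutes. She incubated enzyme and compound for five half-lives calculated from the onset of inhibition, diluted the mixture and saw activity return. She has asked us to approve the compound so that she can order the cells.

Approval should wait, because her brief incubation says little about an overnight exposure. The half-life she used describes the loss of activity, including binding that can still be undone. With a mildly reactive ester, permanent attachment can follow hours later. Resorption might then resume only as cells make new enzyme, which would change the meaning of her experiment.

She should repeat the test after 1 and 12 hours, using 100 nM enzyme and 500 nM ester, with known reversible and irreversible inhibitors in parallel. After a 100-fold dilution into substrate at around five times Km, she should divide each final velocity by that of a vehicle sample kept equally long. Fresh enzyme would overstate the inactivation.

Substantial recovery that persists supports her choice over that period. Recovery heading towards zero suggests slow inactivation, which she can check by looking for upward curvature and by native mass spectrometry after clearing unbound ester. The 12-hour figure is not established for cathepsin K, so she should verify enzyme and compound stability and add a point covering her full treatment time.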